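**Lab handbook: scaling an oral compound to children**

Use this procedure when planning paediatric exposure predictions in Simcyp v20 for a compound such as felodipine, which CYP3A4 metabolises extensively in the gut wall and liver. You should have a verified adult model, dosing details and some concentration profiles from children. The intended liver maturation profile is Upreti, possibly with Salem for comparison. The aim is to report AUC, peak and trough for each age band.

A quick run on defaults can blame the liver for an error that depends on the gut setting. Upreti leaves intestinal CYP3A4 at the adult level, whereas Salem brings a maturing gut curve. For oral tacrolimus in children with kidney transplants, default Upreti overpredicts AUC about twofold. Using Upreti in both organs removes most of that bias, leaving peaks about 40% high and troughs about a fifth low.

That benefit is known for tacrolimus in kidney recipients aged roughly 3 to 18 who are not CYP3A5 high metabolisers. It is not established for other compounds, and results differ across labs, so complete the whole comparison.

1. **Record both organs' ontogeny settings.** The liver profile's name alone does not tell a reader what you simulated.
2. **Fix the liver at Upreti and run a flat gut.** This gives you the baseline.
3. **Copy the liver CYP3A4 ontogeny parameters into the gut and rerun.** Change nothing else, so that the difference belongs to the gut. This step matters most: when the gut wall metabolises most of a dose, exposure varies almost inversely with its enzyme activity.
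4. **Compare both runs with observed AUC, peak and trough across age.** A good average AUC can conceal an age trend or biased troughs.
5. **Select the better-supported gut curve and retain it if you try Salem.** Otherwise you change two organs at once.

Why does the adjustment help tacrolimus? The Upreti curve rises above adult levels in early childhood, so the simulated gut removes more drug. Young children may really have more gut enzyme, although the few protein measurements point the other way. The added enzyme may instead offset another model error, such as in hepatic clearance. Your decision does not depend on which is true. Set the gut curve explicitly and report predictions from the one your paediatric data favour.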